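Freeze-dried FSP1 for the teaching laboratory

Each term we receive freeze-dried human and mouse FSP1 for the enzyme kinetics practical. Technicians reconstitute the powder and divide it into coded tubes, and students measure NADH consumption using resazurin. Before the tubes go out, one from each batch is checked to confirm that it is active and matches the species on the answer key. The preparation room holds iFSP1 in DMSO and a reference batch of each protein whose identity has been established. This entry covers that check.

1. Reconstitute the references as you would the class material, and use the class buffer and substrate concentrations throughout. Inhibitor potency can vary with assay conditions, so limits obtained elsewhere may not apply.

2. Record an iFSP1 dose-response curve for each reference, from about 0.01 μM up to 100 μM or the solubility limit. Do not skip the mouse curve. The compound is selective for human FSP1 in cells, but it also slows purified mouse enzyme. Anticipate half inhibition near 13 μM for mouse and 0.33 μM for human.

3. Include enzyme-free wells and matched DMSO wells. Calculate F as the blank-corrected inhibitor rate divided by the blank-corrected DMSO rate, then fit F = 1/[1 + ([I]/IC50)^h], where h is the Hill slope. Using a ratio keeps differences in activity recovered from the powder from being mistaken for inhibition.

4. Set the checking concentration to √(IC50 human × IC50 mouse), which should be about 2 μM. This choice matters most, because it puts the species far apart, with F near 0.15 for human and 0.85 for mouse.

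5. Never raise the dose to get a clearer answer. At 30 μM, genuine mouse enzyme loses roughly 70% of its activity and human enzyme nearly all. Anyone looking for an unaffected mouse sample would wrongly conclude that the tubes had been switched.

6. Repeat the reference measurements in independent runs, with both on one plate, and enter the two acceptable ranges in the log. They must not overlap. The figures in this entry derive from just one laboratory and may not fit our freeze-dried material, so the logged ranges govern.

7. Test each coded batch with DMSO and with the checking concentration, alongside the references. Issue it when the DMSO rate is adequate for the practical and F matches the answer key's species. Otherwise, hold it for a full titration or intact mass, since one unclear reading cannot establish a mix-up.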